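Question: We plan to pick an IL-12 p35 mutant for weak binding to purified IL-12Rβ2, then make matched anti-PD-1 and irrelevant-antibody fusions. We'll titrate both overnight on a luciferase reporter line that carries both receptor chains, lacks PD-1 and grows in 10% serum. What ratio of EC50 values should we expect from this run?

Best answer: You're judging a mutant against one piece of an assembly, which can exaggerate its defect because the missing pieces may supply other contacts. A mutant of the gene activator EWS/FLI, for instance, can fail on an isolated DNA repeat yet work on the whole promoter, possibly helped by neighbouring factors.

Your mutant may likewise still bind cells, probably through p40 and IL-12Rβ1. That would matter on PD-1-positive cells, where strong rescue calls for a mutant that has lost cell binding.

But your line has no PD-1. Neither antibody has anything to hold, so whatever binding the cytokine retains serves both fusions equally. Run the titration as planned, divide the control EC50 by the targeted EC50, and expect about one.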